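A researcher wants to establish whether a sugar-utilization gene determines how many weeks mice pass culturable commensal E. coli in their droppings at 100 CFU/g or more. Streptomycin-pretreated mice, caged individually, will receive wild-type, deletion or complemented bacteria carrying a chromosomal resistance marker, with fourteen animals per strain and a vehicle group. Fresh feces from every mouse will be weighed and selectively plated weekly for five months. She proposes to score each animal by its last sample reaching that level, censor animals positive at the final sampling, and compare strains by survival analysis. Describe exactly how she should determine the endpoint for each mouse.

Could a mouse dip below the threshold and then rebound? Yes, but scoring the last qualifying sample handles that. Stopping at the first negative would not, and she is sampling every mouse throughout. Could mice reinfect each other? Individual cages make that unlikely. A mouse may eat its own droppings, but that is part of the shedding she wants to measure. Could bacteria persist unseen in the gut? They could, but her question concerns culturable bacteria in feces.

Is detection fair across strains? The marker is chromosomal, so loss should be rare. The vehicle group will reveal resistant background organisms or stray contamination. Complementation will help separate the gene's effect from accidents of strain construction. Selection rests on resistance, so the deletion should not hinder recovery on ordinary rich agar.

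Can the plates resolve 100 CFU/g? That depends on how much feces reaches them. Ten milligrams gives only one expected colony at the threshold, while 100 milligrams gives ten. I would plate the equivalent of about 100 milligrams once counts get low, across several plates if necessary.

How should she score each mouse? She should divide colonies by the grams of feces actually plated for each weekly sample. After the final collection, she should find the last week with at least 100 CFU/g, ignoring any earlier gaps. If the final sample is below the threshold, that last qualifying week is the event time, with the true crossing understood to lie before the next sample. If the final sample qualifies, she should censor the mouse there. A mouse that never qualifies gets an event at week zero. One lost early while still positive is censored at its last sample. Missing samples never count as negatives.

I am fairly confident that this endpoint fits her question, which covers shedding observed within five months. She should go ahead with her proposed scoring and survival analysis.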